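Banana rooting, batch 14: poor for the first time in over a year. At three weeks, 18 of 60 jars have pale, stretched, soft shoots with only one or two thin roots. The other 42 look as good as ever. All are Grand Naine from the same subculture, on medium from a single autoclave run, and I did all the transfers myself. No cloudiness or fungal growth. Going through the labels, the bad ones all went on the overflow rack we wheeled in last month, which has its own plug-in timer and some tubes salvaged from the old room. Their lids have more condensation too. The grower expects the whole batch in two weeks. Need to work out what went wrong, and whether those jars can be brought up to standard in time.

My best bet is too little light on the overflow rack, possibly with excess heat. Pale, stretched shoots fit that, and the 42 good jars clear the medium, stock and transfers. I'll move all 18 to the main racks today. Many should improve within two weeks, but I can't promise them all.

These are the causes to check, likeliest first:

1. The salvaged tubes are too dim. I'll compare both racks at jar height, using a phone lux app if necessary. I want roughly 40 to 60 µmol/m²/s, or 3,000 to 4,500 lux. A much lower reading means new tubes.
2. The timer is giving short days. I'll check it against the main racks' 14 to 16 hours, confirm with a 24-hour time-lapse, and reset or replace it.
3. The jars are too warm. Extra condensation suggests heat from ballasts underneath, or bigger temperature swings. I'll put a min/max probe in a jar of water on each rack for a day, aiming for 25 to 28°C. If the overflow runs over 2°C warmer, it needs airflow, more spacing or LEDs.

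For the rescue, I'll use normal light, since extra could bleach soft leaves, and fit vented lids in the hood if available. The medium can stay, as replating would damage the few roots there are. Anything else on that rack comes off until it's fixed.

Day seven is the decision point, so I'll photograph the shoots and mark the root tips on the jars now. Stretched tissue won't shorten, but a greener new leaf, firmer base and fresh roots mean a jar is on track. At dispatch, I want firm plants with at least three green leaves and three or four good roots. Any that have stalled go onto fresh rooting medium for three to four weeks.

I'll tell the grower today that 42 jars are on schedule, with the rest confirmed next week and any stragglers following two to three weeks late.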